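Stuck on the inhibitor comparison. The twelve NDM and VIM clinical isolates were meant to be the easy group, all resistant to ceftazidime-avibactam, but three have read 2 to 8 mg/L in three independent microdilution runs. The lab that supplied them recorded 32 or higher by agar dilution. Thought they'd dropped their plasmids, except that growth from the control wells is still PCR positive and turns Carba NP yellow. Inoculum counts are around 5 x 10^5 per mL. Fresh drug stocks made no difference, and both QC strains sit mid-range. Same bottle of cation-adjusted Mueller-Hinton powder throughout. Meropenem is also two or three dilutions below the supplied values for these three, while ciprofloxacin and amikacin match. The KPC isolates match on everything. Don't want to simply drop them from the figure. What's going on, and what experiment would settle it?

Too little zinc in that Mueller-Hinton powder is the best bet. NDM and VIM need it, KPC doesn't, and cation adjustment only standardises calcium and magnesium. Even ordinary levels can leave some producers testing susceptible. The positive Carba NP argues against a broken gene, but the test supplies its own zinc, so it would miss a shortage.

Test ceftazidime-avibactam and meropenem in parallel, using one inoculum per isolate, in:

- The current broth, unsupplemented and with 10, 50, 100 and 170 µM zinc sulfate, since requirements vary by strain.
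- Another manufacturer's broth.
- Agar dilution, ideally with the supplier's medium.

Include the three, an unaffected MBL isolate, a KPC and the QC strains, with replicates and growth controls at each zinc level. If zinc restores the three MICs while KPC and QC hold steady, that settles it, though not every active producer responds. If only agar does, look for a resistant subpopulation by population analysis.

Keep all twelve in the figure, shown with and without zinc, since low zinc could flatter the other inhibitors too. Label the supplemented MICs as nonstandard.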